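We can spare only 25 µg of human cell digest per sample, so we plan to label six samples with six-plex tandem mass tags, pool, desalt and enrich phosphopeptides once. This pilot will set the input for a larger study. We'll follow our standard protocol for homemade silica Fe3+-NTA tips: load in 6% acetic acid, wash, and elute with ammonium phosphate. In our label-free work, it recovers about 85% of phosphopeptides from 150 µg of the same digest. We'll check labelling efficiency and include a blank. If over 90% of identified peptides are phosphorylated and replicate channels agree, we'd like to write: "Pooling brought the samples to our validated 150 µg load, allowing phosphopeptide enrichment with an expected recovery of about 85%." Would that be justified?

Six times 25 µg is 150 µg, so the nominal load matches, give or take desalting losses, and it's the same digest. Leftover tag and labelling buffer could interfere, but quenched reagent and salts should be much reduced by desalting. Incomplete labelling is covered by your check, and background by the blank.

But is it the same material going onto the tip? The 85% came from unlabelled peptides. Now every N-terminus and lysine carries a bulky tag, which makes the peptides more hydrophobic and changes their basic groups. The phosphate still binds iron, but retention also depends on the rest of the peptide and on the solvent. In 6% acetic acid, tagged peptides could bind differently, wash off more readily, or stick to the support and elute poorly in aqueous ammonium phosphate. I can't say how large that effect would be, but matching the mass doesn't rule it out.

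Would your checks catch it? Over 90% phosphopeptides tells us that what came out is pure, and you could get that while losing half of what went in. The channels are pooled before enrichment and the tags are chemically equivalent, so any loss hits all six alike, and they'd still agree beautifully. Neither check measures recovery, and an unnoticed shortfall would feed straight into the input you choose for the larger study.

So no, I wouldn't write that sentence yet. I'd measure recovery in the pilot using a varied set of heavy phosphopeptide standards, tagging one portion with one channel and spiking it in before enrichment, then adding an equal portion tagged with another channel to the eluate. Their reporter ratios estimate recovery without using more digest. Until then, write: "Six labelled 25 µg samples were pooled to a nominal 150 µg and enriched using a protocol previously validated for unlabelled peptides."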